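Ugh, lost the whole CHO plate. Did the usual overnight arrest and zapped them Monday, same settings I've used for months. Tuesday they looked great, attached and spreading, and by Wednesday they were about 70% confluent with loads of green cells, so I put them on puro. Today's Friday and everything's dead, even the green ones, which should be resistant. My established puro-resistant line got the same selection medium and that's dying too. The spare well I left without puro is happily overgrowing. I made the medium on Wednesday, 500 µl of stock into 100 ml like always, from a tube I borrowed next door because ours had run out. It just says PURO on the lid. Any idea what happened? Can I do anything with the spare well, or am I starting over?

The borrowed puro was almost certainly too concentrated. Your 1:200 dilution gives 5 µg/ml from a 1 mg/ml stock, but 50 µg/ml from the common 10 mg/ml stock, enough to kill even resistant cells. Your established line dying points squarely at that medium, so ask next door what the tube contains. If the concentration matches yours, suspect a mislabeled tube or a bad bottle of medium.

You probably needn't start over, since any stable integrants in the spare well are still there.

- Rescue the established line now by washing it and feeding with fresh, puro-free medium. Thaw a vial if it doesn't rebound.
- Split the spare well today to about 25% confluence, keeping all the cells. Freeze some and leave a backup unselected.
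- Once they attach, select at your usual final concentration using a verified stock, typically 5–10 µg/ml for CHO. A 10 mg/ml stock needs just 50 µl per 100 ml for 5 µg/ml.
- Include untransfected cells, which should die in three to five days, and healthy resistant cells, which should survive.

Expect fading green and plenty of death as transient expression disappears, then colonies in 10–14 days. Repeat the electroporation if none appear, if you need many independent clones, or if you were only enriching transiently transfected cells.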